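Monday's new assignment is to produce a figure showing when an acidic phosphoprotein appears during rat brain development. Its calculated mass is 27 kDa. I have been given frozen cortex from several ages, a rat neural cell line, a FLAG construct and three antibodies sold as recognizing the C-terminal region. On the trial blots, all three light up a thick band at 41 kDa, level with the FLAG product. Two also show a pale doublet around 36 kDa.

I should test the thick band and both members of the doublet separately before measuring any time course. My three antibodies may share one cross-reaction, and acidic FLAG can slow a protein more than its mass predicts. Together, those effects could make an abundant off-target look convincing while the real protein runs lower.

First, I will get the immunogen boundaries, treat overlapping antibodies as one vote, and order one against the N-terminus. Extra bands will not disqualify it.

Second, I will transfect tagged, untagged and empty vectors, run the lysates in adjacent lanes, and probe for the protein itself. The untagged product sets my reference. Anything endogenous running above the longer tagged form is suspect, assuming similar modification.

Third, I will use mRNA data to pick the age with the highest expression, giving weak antibodies a fair chance.

Fourth comes the test that matters most. I will knock out or knock down the gene in the cell line and probe equal loads of depleted and parental lysate with all four antibodies, with cortex alongside. I must verify depletion myself, even in a purchased line, since gene traps can still make full-length transcript.

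Fifth, if I cannot get a clean knockout, I will add a species that differs within one immunogen. The true band should be missing with that antibody but visible with one against a conserved region. Enriching on phosphate-affinity beads first will help make an absence meaningful.

I will accept a band that follows depletion, appears with antibodies to both ends and migrates consistently with the untagged protein. Bands that resist effective depletion get labelled probably nonspecific. If the doublet passes, mass spectrometry of each purified band can test for phosphorylation.

The evidence for this approach is thin, resting on one acidic, largely disordered protein, so my own lanes must show whether the tag matters here. I cannot subtract a fixed shift or assume that the doublet wins. If the controls are inconclusive, my figure will give apparent sizes and leave identities open.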